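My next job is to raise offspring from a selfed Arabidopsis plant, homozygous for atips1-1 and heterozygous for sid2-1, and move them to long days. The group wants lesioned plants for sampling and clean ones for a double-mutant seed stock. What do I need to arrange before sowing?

I need more space than the textbook ratio suggests. Although sid2-1 is normally recessive, one copy prevents visible lesions in atips1-1, so I should expect about three clean plants for each lesioned one. About 120 plants should secure 20 with lesions.

I also need PCR primers. Two thirds of the clean plants will be heterozygous, and their seed would give some lesioned offspring.

With a different suppressor or background, I would first test dominance in a small genotyped family. Here I'll sow for one quarter lesioned and stock seed only from confirmed double homozygotes.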